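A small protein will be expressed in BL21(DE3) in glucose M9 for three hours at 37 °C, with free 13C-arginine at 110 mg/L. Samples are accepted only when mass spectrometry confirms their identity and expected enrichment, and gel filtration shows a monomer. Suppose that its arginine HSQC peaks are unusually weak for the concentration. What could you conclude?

Model answer: Aggregation is the usual suspect, but the accepted protein will be monomeric.

Weak signal from a fed precursor can also mean that cells have substituted their own unlabeled version. This becomes a risk when the supply barely covers calculated needs. Despite feedback inhibition, arginine incorporation can be sigmoidal, remaining low up to about 40 mg/L, possibly because some goes elsewhere, and an underlabeled protein then mimics one with broadened lines.

This culture, however, receives 110 mg/L, within the 80–120 mg/L range that gives over 85% under these conditions. Laboratories' results are mixed, but the routine mass check covers that. Keep the dose and interpret the spectrum normally. The weakness points to line broadening, possibly from conformational exchange, so examine linewidths and their temperature dependence.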